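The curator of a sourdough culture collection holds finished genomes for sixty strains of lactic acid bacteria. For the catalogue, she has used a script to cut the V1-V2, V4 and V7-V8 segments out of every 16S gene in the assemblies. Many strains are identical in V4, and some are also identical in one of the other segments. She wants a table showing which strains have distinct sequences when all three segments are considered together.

The direct approach is correct. Join the three segments of each gene copy in a fixed order, record the set of joined sequences that each strain carries, and group strains whose sets are identical. A strain alone in its group is distinct within this collection.

More caution is needed when regions are amplified separately from a mixed sample and combined by a model such as SMURF. That model must account for how many reads each region produced. It may explain a PCR surplus, or reads containing errors, by adding references, so a species can emerge less well resolved than it was from one region. An analyst with such data should reconstruct the regions both singly and together.

The curator's segments, however, came straight from finished genomes. There are no amplification yields or read counts to explain. Two genes that differ in one segment still differ when another is appended, so adding segments can split a group but never enlarge it. She can build the table from all three at once.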